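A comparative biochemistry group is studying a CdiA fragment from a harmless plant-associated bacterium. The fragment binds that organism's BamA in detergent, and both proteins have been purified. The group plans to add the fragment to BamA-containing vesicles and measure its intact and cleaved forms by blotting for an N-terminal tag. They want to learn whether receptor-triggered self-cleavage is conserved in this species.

Each tagged molecule appears in one of two bands, so the fraction cleaved is f = cleaved/(cleaved + uncleaved). Product can arise with or without receptor. In lipid L, the receptor's net contribution is therefore D(L) = f(BamA, L) − f(empty, L).

Because D cannot exceed the first term, minimising background is useless if the lipid also blocks the receptor route. That route appears to involve docking followed by CdiA's own insertion, so a lipid's suitability for BamA-catalysed folding does not predict D.

For the characterised E. coli pair, polar extract makes the first term effectively zero. Saturated C10 to C14 PCs make it positive, and DMPC makes it largest. There, D is roughly 0.7 − 0.1 = 0.6, so background costs little.

It follows that the group should begin with DMPC, using about 2.5 µM BamA and 1 µM CdiA freshly diluted from urea, for four hours at a steady 25 °C. Since the ranking rests on one fragment, they should then vary chain length and headgroup, measuring both terms each time, before concluding that cleavage is not conserved.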